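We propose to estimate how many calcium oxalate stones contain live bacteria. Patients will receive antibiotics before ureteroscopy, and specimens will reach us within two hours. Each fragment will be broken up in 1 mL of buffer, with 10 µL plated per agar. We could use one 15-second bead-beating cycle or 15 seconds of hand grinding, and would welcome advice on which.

Review: Many will fear that beating cooks the bacteria, but a single cycle this short offers little time for heating.

My concern is that the target must escape an enclosure to be detected. Whatever stays inside is scored as absent. Cell biologists can likewise miss lipid transfer across a fine membrane, possibly because it holds back the larger carriers.

Here, coarse grit probably retains the few survivors of treatment. Since one colony represents 100 CFU/mL, a modest loss can empty the plate and lower your prevalence estimate.

Choose beating. Positive stones often lie near the detection limit, and a brief cycle appears to free more organisms than it kills. On limited evidence, brief grinding misses about a quarter of positives. Use metal beads in reinforced tubes at about 8,000 rpm, confirm on spare fragments that you get a slurry, and identify even sparse growth.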